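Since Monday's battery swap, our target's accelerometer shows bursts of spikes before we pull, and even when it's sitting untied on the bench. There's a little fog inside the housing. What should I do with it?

Take it out of service, switch it off and remove the battery now. Fog means moisture inside, most likely from a seal disturbed on Monday, and damp electronics can produce those spikes while corroding under power. If the battery is swollen, hot or leaking, keep the unit away from people and anything flammable and follow your damaged-battery procedure. Otherwise, dry the outside and open it slowly, pointing away from your face.

- Look for droplets, salt crust or green or white deposits. If seawater or pool water got in, rinse the board with deionised water, then 99% isopropyl alcohol, avoiding any pressure sensor or microphone. Simple condensation usually just needs drying.
- Dry it for 24 to 48 hours with fresh desiccant, or at about 40 °C without the battery. Copy any removable card now, but wait until the board is dry to download onboard data.
- Check the O-ring and groove for a pinch, hair or grit, and the housing for cracks. Fit a new ring with a trace of the recommended grease.
- Submerge the housing with only dry tissue inside for an hour at working depth, giving it several pulls. Damp tissue means a leak remains.
- Fit a fresh battery and record for an hour on the bench. You want a quiet trace with a total acceleration of 1 g. Then tap it gently. Dropouts or resets suggest a loose battery contact or pinched wire, the next likeliest cause, so clean the contacts, check the wiring and pad the battery.

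If it still spikes when dry and secure, or the board is corroded, replace the logger or send it for repair. Synchronised high-speed video can supply pull times meanwhile. Flag every trial since Monday and check its onset against video where you have it, since a spike could have been scored as the pull.

For future swaps, let the housing reach room temperature, open it somewhere dry, and tape in a silica gel sachet so it can't rattle.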